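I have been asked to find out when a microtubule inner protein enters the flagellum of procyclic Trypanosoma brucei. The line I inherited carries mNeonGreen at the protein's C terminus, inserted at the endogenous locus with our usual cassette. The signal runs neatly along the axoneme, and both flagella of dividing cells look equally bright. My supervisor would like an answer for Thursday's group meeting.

These images only tell me that the fusion can enter growing axonemes. C-terminal tagging can erase a late protein's preference for the old flagellum while leaving its location correct, perhaps by replacing the regulatory 3′ untranslated region (UTR) or disturbing interactions. Nobody knows how often this happens, so I will make an N-terminal mNeonGreen line that keeps the native 3′ UTR. In each line, I will divide new by old flagellar intensity, background-subtracted and per unit length. Ratios near one in both would support incorporation during assembly. If they disagree, I will stain wild-type cells with an antibody.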